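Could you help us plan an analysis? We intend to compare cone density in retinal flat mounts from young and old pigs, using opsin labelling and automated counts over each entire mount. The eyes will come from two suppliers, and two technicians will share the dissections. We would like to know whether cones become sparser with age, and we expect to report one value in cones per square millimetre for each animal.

Most people would start by dividing each total by that mount's area. Pig cones are unevenly distributed, however, so the answer can shift with how much periphery is kept. This effect is known for rat ganglion cells, where omitting the outer 30% increases the mean by nearly a fifth. The remedy used there is your starting point, although its value for pig cones has yet to be shown.

1. Mark superior on each eye, record left or right, and give both technicians both ages.
2. Graph mount area by age, and have someone blind to age inspect the ora serrata. This matters especially here because pig eyes grow. If the smaller mounts are complete, compare total cones or regions scaled to the disc-to-ora distance.
3. If similarly sized retinas differ in coverage, mirror the left eyes, align all maps on the disc and close the cuts.
4. Average each animal's density across the zone found in every mount.

For unevenly covered mounts, lead with that zone and tabulate whole-mount density with it.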